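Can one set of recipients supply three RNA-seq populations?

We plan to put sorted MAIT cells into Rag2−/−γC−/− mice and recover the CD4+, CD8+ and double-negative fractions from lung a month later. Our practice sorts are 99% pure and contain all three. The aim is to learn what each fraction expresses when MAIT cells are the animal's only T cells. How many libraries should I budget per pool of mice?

Best answer: That remaining 1% matters, because conventional T cells multiply in empty hosts. Remove them with 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6, then stop.

Still budget three libraries per pool. Although many MAIT cells bear these targets, their eventual frequency and subset proportions are largely preserved after this short course, so planning only for double-negative cells would waste two populations. Evidence is limited and does not cover gene expression, so first compare yields and key transcripts with untreated recipients.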